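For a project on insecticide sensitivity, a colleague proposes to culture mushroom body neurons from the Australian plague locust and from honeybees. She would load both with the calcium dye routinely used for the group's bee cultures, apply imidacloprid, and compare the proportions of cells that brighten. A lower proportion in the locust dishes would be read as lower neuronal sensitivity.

A flat calcium trace can come from a responsive neuron whose indicator has failed. This happens with several common AM dyes in cultured migratory locust neurons. If plague locust cells behave similarly, dye failure would masquerade as insensitivity to the insecticide.

Cal-520 AM performs well in migratory locust antennal lobe cultures, so it is the dye to try, with a pilot to see whether it transfers. She should set up matched plague locust dishes with the bee dye, no dye, or 8 µM Cal-520 AM, loading the last for 90 minutes at 30 °C in L15 with 10 mM HEPES at pH 7.3. Once a typical recording period has elapsed, each receives vehicle, 10 µM carbachol and then 5 µM calcimycin in calcium-containing medium. A usable dye looks diffuse and gives both responses clearly beyond the vehicle and unloaded controls.

The bee cultures can keep their validated dye. For the locusts, she should keep it only if it proves usable and uncovers about as many responders as Cal-520, switch if only Cal-520 measures up, and troubleshoot if neither does. Approve the pilot now, and require a closing calcimycin response in every recording used for the species comparison.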